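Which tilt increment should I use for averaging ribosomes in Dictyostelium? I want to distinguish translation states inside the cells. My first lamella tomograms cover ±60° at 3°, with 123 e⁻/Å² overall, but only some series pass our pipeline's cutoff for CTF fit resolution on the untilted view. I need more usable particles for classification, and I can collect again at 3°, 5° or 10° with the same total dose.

Keep 3°, and aim to get more series through the cutoff by milling thinner.

With n = 120/increment + 1 images, your options deliver about 3, 5 and 9.5 e⁻/Å² each. The larger doses look attractive, but up to around 9 e⁻/Å² they lift the CTF confidence score with little effect on untilted fit resolution. Meanwhile, 5–10° steps make ribosomes harder to find by template matching.

Your rejected series may simply come from thicker places, where defocus variation through the depth probably damps the outer rings. Measure local thickness in both accepted and rejected tomograms. Plot against it the fitted resolution at zero tilt relative to the lamella, keeping scores separate. The thickness where the trend meets your cutoff tells you how far to mill and which areas to image. Roughly 180 nm is a reasonable first ceiling, though not a validated CTF boundary.

This rests on a correlation, so check that the next batch is thinner and passes more often. Assess any dose change among similarly thick areas.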